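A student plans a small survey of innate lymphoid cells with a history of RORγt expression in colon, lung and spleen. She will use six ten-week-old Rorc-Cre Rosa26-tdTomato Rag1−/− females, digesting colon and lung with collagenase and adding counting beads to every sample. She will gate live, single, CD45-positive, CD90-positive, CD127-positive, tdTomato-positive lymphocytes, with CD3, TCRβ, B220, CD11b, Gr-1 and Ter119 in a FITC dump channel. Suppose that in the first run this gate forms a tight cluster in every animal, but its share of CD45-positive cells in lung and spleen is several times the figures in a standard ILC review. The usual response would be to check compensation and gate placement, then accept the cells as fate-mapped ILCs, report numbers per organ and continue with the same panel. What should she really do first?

A share of CD45-positive cells depends on what else is in the denominator. Rag1-deficient mice have no mature B or T cells, which typically make up around 80 to 90 per cent of splenic leukocytes. Removing them raises the share of an unchanged population roughly five to tenfold. The effect is smaller in lung, but ILCs in these animals also face no T cell competition for IL-7 and can expand. Figures several times those in a general review, presumably drawn from immunocompetent mice, are therefore unsurprising.

The most serious alternative would ordinarily be T cell contamination. Developing αβ T cells express RORγt at the double-positive stage, stay red for life and can carry both CD90 and CD127, so any that escaped the dump would fill this gate. Here, however, thymocytes cannot rearrange their receptors and arrest before that stage. Rag1 deletion is also not leaky in the way the scid mutation is.

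Collagenase preparations can clip surface markers and let lineage-positive cells through, but the spleen is not digested and shows the same excess. Autofluorescent lung macrophages are unlikely to form a tight CD90-positive, CD127-positive cluster of lymphocyte size, and would not explain the spleen either. Conventional NK cells are largely CD127-negative, while former ILC3s that have acquired NK markers belong in a survey of RORγt history. Germline recombination of the reporter would turn essentially every leukocyte red, which would be obvious during ordinary gate review, and nothing described suggests it.

The usual response is the right one, with high confidence. She should check compensation and gate placement, accept the cells as fate-mapped ILCs and continue with the same panel. The results should be reported as bead-derived numbers per organ in Rag1-deficient mice, since those counts do not depend on the missing lymphocytes.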